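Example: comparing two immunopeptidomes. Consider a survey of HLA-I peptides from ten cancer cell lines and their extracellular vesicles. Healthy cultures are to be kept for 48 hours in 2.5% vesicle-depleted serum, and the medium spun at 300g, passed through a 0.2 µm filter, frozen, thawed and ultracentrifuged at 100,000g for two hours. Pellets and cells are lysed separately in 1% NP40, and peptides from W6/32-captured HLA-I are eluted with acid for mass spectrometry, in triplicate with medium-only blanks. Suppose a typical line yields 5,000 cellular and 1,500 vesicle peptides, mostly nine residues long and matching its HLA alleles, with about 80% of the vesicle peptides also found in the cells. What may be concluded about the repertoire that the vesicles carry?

Let's draw the two circles first. About 1,200 peptides are shared, 300 appear only in vesicles and 3,800 only in cells. Their length and allele matching tell us that we are looking mainly at real HLA-I ligands, and the blanks address contributions from serum.

Could the overlap simply be cell debris? Small endoplasmic reticulum fragments can pass a 0.2 µm filter and pellet at 100,000g, and W6/32 would capture any assembled HLA-I they held. To explain the result, though, they would have to supply much of the pellet's HLA-I. These cultures are healthy, and intact cells are removed before freezing, so thawing doesn't rupture cells into the sample. Only part of a dead cell's HLA-I would end up in filterable fragments, whereas living cells release HLA-bearing vesicles throughout the 48 hours. We should expect some contamination, but it is unlikely to dominate. A blot for calnexin alongside vesicle markers would be a simple confirmation.

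Then we have unequal depth. A sample with less HLA-I yields mainly its most abundant and easily detected peptides, so 1,500 against 5,000 doesn't show that vesicles exclude the rest. Likewise, mass spectrometry misses peptides near its detection limit, and that could readily explain much of the 20% seen only in vesicles. This limits claims about selectivity, but it doesn't undermine the peptides found in both.

We can conclude that the small-vesicle fraction carries a substantial repertoire of conventional HLA-I peptides that largely reflects its parent cells. At this depth it recovers about a quarter of the detected cellular repertoire, as we might expect from vesicles budding from plasma and endosomal membranes. The 300 additional peptides are candidates for enrichment, and we would need targeted measurements normalised to HLA-I amount before calling them vesicle-specific or selectively sorted.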